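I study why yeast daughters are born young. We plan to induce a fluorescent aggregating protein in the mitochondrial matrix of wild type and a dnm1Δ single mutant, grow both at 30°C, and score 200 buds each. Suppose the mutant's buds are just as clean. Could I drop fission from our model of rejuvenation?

You would be disabling one process and recording only the end result. If something else can deliver that result, the missing process looks idle. Plant biologists meet this when they track a gene-silencing RNA by the bleaching around leaf veins: mutants with poor cell-to-cell transport still bleach, probably because the RNA also travels in sap.

Your deletion supplies its own detour. Fusion continues without fission and knits mitochondria into nets, where aggregates collect and stay with the mother. Clean buds could therefore lead you to discard a real contributor.

Because nets can hide or even reverse the defect, base your conclusion on dnm1Δ fzo1Δ, which stays tubular. Delete DNM1 first to preserve mitochondrial DNA. Add dnm1Δ mgm1Δ, whose matrix is thought to be discontinuous, to probe any clustering that persists through the matrix. Slower clustering and more contaminated buds would keep fission in your model, jointly with fusion, since these strains lack both.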